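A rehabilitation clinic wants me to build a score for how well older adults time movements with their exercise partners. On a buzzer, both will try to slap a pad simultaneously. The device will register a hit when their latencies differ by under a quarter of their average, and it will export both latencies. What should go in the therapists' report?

Hit percentage is the obvious choice, but it can't establish coordination. Slowing down enlarges the allowance, and in adult button games plain racing often scores. Results vary across labs, and our clients may differ too, so I'll check pilot latencies and raw gaps.

If many race and often score, I'll try tapering the allowance smoothly for quick slaps and saying that rushing makes hits harder, without sharing the formula. Nobody has established that this helps, so I'd pilot again. Whichever rule we keep, therapists will get gaps and latencies beside the hits.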